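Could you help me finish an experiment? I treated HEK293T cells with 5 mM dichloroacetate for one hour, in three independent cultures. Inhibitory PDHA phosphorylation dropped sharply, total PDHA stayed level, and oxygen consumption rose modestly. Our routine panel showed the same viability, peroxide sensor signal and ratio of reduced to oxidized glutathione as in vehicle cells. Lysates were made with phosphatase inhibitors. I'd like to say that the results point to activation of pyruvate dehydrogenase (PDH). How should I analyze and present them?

Your interpretation is reasonable, and the standard analysis will do.

This pattern becomes deceptive when a treatment raises oxidants. After peroxide, for example, three cysteines on DLAT can be reversibly oxidized, lowering PDH activity despite dephosphorylation, while glutamine use pushes oxygen consumption up. Labs disagree on how widely that happens, so anyone using an oxidant should check with a direct activity assay. Your peroxide sensor and glutathione ratio did not move, however. With redox state unchanged, phosphorylation remains informative, and inhibition of the PDH kinases by dichloroacetate explains what you see.

Here is how I would proceed.

1. Choose blot exposures within the linear range and subtract local background. Watch the vehicle lanes in particular, since their phospho-bands are the most likely to saturate.

2. Divide phospho-PDHA by total PDHA for every sample. State which phosphorylation site the antibody recognizes.

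3. Divide each treated ratio by the vehicle ratio from the same experiment. Plot all three values with their mean, and base any statistical test on the independent cultures. A paired test on the log-transformed phospho-to-total ratios suits this design.

4. Normalize oxygen consumption to cell number or protein. Average the technical wells within each culture before comparing treatments.

5. Show a representative blot, its quantification and the respiration data in one figure. Put the routine panel in the supplement, and give the dose, duration and lysis conditions in the methods.

For the results, you can write: "Dichloroacetate decreased inhibitory PDHA phosphorylation and increased oxygen consumption, consistent with PDH activation."

Report the fold change as a change in phosphorylation, since band intensity does not translate directly into an enzyme rate. You do not need cysteine labeling, antioxidant rescue or mutant lines to support this conclusion, so you can assemble the figure from the data you already have.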